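Samples go on reacting while they wait, and that links both things I have been reading about. Over weeks of crystallisation from wet ethanol, an aromatic trifluoromethyl group can become a carboxylic acid. The crystals look fine, and a chemist trusting the starting formula may model the wrong compound.

On refrigerated respiratory syncytial virus, the F protein snaps irreversibly into another shape within days. Antibodies specific for the first shape then barely bind, though the protein is still there. I should read my next protocol with this in mind.

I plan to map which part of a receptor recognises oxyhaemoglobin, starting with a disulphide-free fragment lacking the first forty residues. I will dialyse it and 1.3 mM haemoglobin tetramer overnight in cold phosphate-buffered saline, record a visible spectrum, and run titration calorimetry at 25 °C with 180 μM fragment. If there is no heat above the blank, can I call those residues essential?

I would be assuming that a reactive material comes out of storage as it went in. My dialysis is the chemist's crystallisation, and my fragment could be the antibody whose target has changed. Oxyhaemoglobin generates superoxide and peroxide, which probably damage contact residues unseen by a haem spectrum. I could end up blaming the deletion for binding lost overnight.

So I could conclude nothing, since millimolar oxyhaemoglobin dialysed without reductant can give false negatives even at 4 °C. I will put fresh 1 mM β-mercaptoethanol in both proteins' dialysis buffer from the start, as adding it later may repair nothing. I will subtract a haemoglobin-into-dialysate blank, and believe a negative only if intact receptor binds that same haemoglobin and the fragment also fails in a pull-down.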